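About 2 mg/mL of long polyethylene glycol chains will clump polymer-coated plastic beads. Scaling from that figure suggests that short chains need only slightly more, yet they need some forty times as much, possibly because they slip into the coating. A rule anchored at one end of a range can badly misdescribe the other.

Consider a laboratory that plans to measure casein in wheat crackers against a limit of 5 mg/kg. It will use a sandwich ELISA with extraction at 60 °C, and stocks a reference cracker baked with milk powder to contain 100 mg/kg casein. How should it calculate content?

The available benchmark lies far from the point of decision, so a conversion based on it assumes that nothing changes in between. The rich cracker corresponds to the long chains, and trace samples to the short ones. If traces are recovered less well, failing crackers will pass.

The beads cannot tell us the direction, but egg in cookies gives grounds for suspicion. For unknown reasons, its recovery can be about 80% near 100 mg/kg ovalbumin and only 35–40% at a few mg/kg, so that highly repeatable results are twofold low. Casein needs its own test.

The laboratory should prepare incurred references, adding milk before baking, at 0, 2.5, 5, 10 and 25 mg/kg casein by finished weight. It should extract each several times and divide mean reading by true content. A single factor is justified only where that ratio is flat. Elsewhere, it should interpolate between the references bracketing each sample.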